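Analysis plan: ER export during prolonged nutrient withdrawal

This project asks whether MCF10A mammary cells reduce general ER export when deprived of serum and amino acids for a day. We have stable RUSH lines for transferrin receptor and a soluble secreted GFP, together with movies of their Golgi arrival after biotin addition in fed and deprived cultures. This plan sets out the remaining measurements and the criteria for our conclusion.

**Rationale.** Both existing reporters depend on biotin entering the cell and freeing them from a hook. An effect of starvation on that step would delay both, so their agreement cannot establish an export defect. Our priority is to add one differently released cargo and one that needs no release. These can return to normal during long starvation while RUSH remains slow. Evidence for such recovery is limited, so we will measure our own time course.

**Conditions.** Every assay will include fed cells and cells starved for 2 and 24 hours. The 2-hour group tests its ability to register slowing. We will start with about 20 cells per condition and three independent experiments.

**Second trigger.** A fluorescent secretory cargo fused to self-aggregating mutant FKBP will be released with 50 µM synthetic FKBP ligand (SLF). SLF and biotin will be prepared in each group's medium to avoid refeeding.

**Endogenous cargo.** ERGIC-53, SNAP-tagged at its native locus, will be imaged every few seconds under inclined illumination. We will align new peripheral puncta at their appearance and compare initial intensity slopes. Because the protein recycles, this is a proxy for export.

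**Arrival kinetics.** We will record Golgi intensity G about once a minute until it peaks, using a Golgi marker to capture fragments. We will fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if residuals require it. The half-time is ln(2)/k.

**Decision.** Each assay will have its own starved-to-fed ratio and confidence interval. We will declare general slowing only at times when RUSH, the FKBP cargo and ERGIC-53 all show it. COPII levels and exit-site counts will not serve as confirmation, since they can fall while transport recovers.

**Follow-up.** A RUSH-only delay will be reported as specific to those cargoes or that assay. We will then try two plausible but untested checks: raising biotin until kinetics plateau in each condition, and placing one cargo in both systems. A delay that tracks the release system would suggest an artefact.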